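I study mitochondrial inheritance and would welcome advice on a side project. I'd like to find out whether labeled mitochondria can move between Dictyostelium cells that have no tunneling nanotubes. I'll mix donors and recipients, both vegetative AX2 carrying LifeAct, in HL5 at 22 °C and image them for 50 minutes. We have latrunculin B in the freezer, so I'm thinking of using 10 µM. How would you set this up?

Order cytochalasin D and use 50 µM, which leaves no detectable tubes. Your latrunculin B treatment would make them more than ten times as common until washed out, and those tubes can contain mitochondria. Any transfer could then be wrongly credited to another route. Before mixing, verify in live brightfield that cytochalasin D eliminates tubes in both lines, including with latrunculin B present. Whether it harms cells at this concentration is unsettled, so make sure they regain shape and crawl after washout. If they pass both checks, run your experiment in cytochalasin D.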